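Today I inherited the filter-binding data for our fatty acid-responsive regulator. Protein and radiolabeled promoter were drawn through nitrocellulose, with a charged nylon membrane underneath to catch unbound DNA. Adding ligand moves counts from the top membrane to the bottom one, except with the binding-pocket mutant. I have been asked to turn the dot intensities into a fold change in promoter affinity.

Nitrocellulose catches aggregates as well as soluble complexes. A ligand that merely prevents precipitation would move my counts identically, and would need the pocket too.

I'll count samples before and after centrifuging, then filter the supernatants, expressing insoluble, retained, and free DNA against input. If free DNA grows only at the pellet's expense, I'll suspect solubilization.

Once I find conditions where little pellets, I'll titrate cleared samples with vehicle, saturating ligand, and a nonbinding analogue. I'll report release only if the ligand-to-vehicle Kd ratio rises clearly beyond replicate noise and the analogue's ratio.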